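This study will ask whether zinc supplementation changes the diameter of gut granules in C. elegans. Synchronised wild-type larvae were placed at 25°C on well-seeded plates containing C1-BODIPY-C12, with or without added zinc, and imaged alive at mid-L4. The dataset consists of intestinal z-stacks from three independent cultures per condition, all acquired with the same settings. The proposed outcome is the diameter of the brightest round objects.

The organelle that this fed dye marks most strongly varies with the worm's stage. Lipid droplets account for most bright objects in newly formed daf-2 dauers, where identity should be checked against a matched mutant without gut granules, such as glo-4. Our animals are L4 larvae, in which gut granules give the strongest signal. We will therefore use the standard assignment and analyse the existing images without adding a strain.

Files will be coded to conceal treatment. We will outline the same intestinal region in each worm, subtract background and segment the bright objects with one rule for all images. Touching objects will be separated, and each diameter will be measured in the object's widest optical section. We will repeat the measurement at slightly higher and lower thresholds to see whether brightness is influencing apparent size.

Each animal will contribute its median diameter. The zinc effect will be estimated with a confidence interval, treating cultures as the independent replicates, and reported as a difference in labelled gut granule size at L4.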